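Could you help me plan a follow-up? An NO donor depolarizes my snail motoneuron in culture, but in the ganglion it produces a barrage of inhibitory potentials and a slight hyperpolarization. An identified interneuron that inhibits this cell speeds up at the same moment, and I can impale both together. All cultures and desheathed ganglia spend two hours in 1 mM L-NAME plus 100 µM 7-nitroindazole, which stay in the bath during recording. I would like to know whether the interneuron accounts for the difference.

Your circuit explanation is the right one to test. A donor can also lose its effect in a ganglion because local NO production has already saturated the response. However, your preparations have had a long incubation in two NO synthase inhibitors, so that supply is already suppressed. Go straight to paired recordings.

1. Impale both cells and confirm the connection. Spikes evoked in the interneuron should produce inhibitory potentials in the motoneuron at a consistent delay.

2. Record a stable baseline and apply the dose you use in culture. Measure the motoneuron's potential between spikes at 30 seconds and 3 minutes, subtracting the baseline from each value. Note how fast the interneuron fires.

3. Wash until both cells recover. Hyperpolarize the interneuron enough to keep it silent, take a new baseline, and apply fresh donor. Keep the motoneuron's starting voltage similar, since that affects the size of inhibitory potentials.

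4. Alternate the order of these conditions between ganglia, and include vehicle applications, so that rundown or handling cannot pass for an effect.

5. Without donor, drive the interneuron at the rate you noted. This shows whether its activity can produce a sustained voltage shift, which a barrage of synaptic events does not establish by itself.

6. For each ganglion, subtract the donor response with the interneuron active from the response with it silent. Summarize those paired differences with a confidence interval.

If silencing uncovers a depolarization like the one in culture, and driving the interneuron hyperpolarizes the motoneuron, you have good support for your explanation. Partial recovery would point to additional inputs or to changes caused by culturing.

Use current injection for the silencing. Cadmium and low-calcium saline can shut down calcium-activated potassium channels on which NO acts, removing the direct response you hope to uncover.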